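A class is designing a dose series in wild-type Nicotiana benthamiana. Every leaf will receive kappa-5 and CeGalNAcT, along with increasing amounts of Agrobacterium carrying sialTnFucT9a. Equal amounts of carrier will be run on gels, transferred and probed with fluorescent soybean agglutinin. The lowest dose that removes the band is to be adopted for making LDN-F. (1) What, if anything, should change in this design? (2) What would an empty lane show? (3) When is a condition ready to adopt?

1. Use schistosome FucTD or FucTE in place of the hybrid, and add glycan mass spectrometry with glycosidase digestion. Both enzymes give predominantly LDN-F in these plants with this carrier.

2. It would show only that exposed GalNAc is gone, whether covered up or lacking. The hybrid can clear the band while making limited LDN-F and a substantial amount of fucosylated terminal GlcNAc.

3. Compare the spectra from before and after digestion. Adopt the condition once LDN-F predominates and the digestion-resistant product, 203 Da lighter, is undetectable.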